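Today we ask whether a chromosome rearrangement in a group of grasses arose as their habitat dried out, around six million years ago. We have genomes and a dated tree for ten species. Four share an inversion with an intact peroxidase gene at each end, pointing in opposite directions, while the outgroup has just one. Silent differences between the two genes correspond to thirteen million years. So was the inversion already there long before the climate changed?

We cannot tell from those genes. They may have sat side by side for ages before an inversion broke between them, and they could have duplicated after the outgroup departed. So go to the species tree. Read off when the four carriers last shared an ancestor, and when they split from their nearest uninverted relatives. Compare the drying with that interval, remembering that ancestral polymorphism can push the origin earlier. Unless the junctions show that copying accompanied inversion, through shared spacer DNA and gene fragments, thirteen million is only a rough ceiling, assuming no later gene conversion.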